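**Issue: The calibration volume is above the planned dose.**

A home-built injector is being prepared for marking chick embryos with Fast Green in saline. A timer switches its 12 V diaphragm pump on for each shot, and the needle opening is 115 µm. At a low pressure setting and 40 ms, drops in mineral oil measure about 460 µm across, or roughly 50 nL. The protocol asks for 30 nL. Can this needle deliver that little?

Reporting 50 nL as this needle's limit could overstate it about twofold. Low pressure needs long pulses for dependable ejection, probably because the pump is slow to overcome the meniscus as it spins up.

Keep the needle, turn the pressure fully up, and begin at 10 ms. Cut the duration by 1–2 ms per round, measuring replicate drops, and step back once delivery turns erratic. Within the stable range, aim for a diameter of 386 µm, which gives 30 nL. Injectors vary and tissue pushes back, so recheck delivery in embryos.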